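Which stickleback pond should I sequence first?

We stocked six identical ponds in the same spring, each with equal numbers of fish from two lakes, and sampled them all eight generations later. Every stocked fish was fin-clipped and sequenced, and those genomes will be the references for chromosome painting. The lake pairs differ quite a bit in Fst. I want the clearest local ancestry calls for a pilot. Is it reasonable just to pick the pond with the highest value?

Yes, pick that pond. Fst can disappoint when you paint chromosomes with stand-in populations that are no closer to one ancestor than to the other. You sequenced the actual ancestors, so their differences are directly available to the software. With stocking ratios and elapsed generations matched too, more divergent lakes should give clearer calls.

Paint the pilot fish against their own pond's two founder groups. Before scaling up, make the routine checks that both ancestries have persisted and that ancestry probabilities are decisive along most of each chromosome.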